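When is a blank result merely early? Leaves given genes for a bioplastic contain no detectable polymer when reporter proteins peak, probably because it accumulates slowly. With a repeat gene delivery and a harvest near two weeks, the same constructs prove productive.

Likewise, sensitive mutant cells copy DNA almost normally straight after exposure to the drug illudin S. The slowdown emerges hours later, probably once activated drug has damaged the DNA. In both, the measurement can precede the effect.

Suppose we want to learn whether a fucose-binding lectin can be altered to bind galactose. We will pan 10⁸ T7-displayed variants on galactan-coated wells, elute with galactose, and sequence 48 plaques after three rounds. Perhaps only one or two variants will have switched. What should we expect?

Again a gradual process faces a single early inspection, which cannot tell late from never. The successful variant's share is the accumulating product, and round three is the harvest. We should expect to miss it, and might declare the switch impossible.

T7 selections on glycan wells can gain only about 15-fold per round, despite displaying several protein copies per phage. At that provisional rate, one in 10⁸ becomes just one in 30,000 after three rounds, and 10% takes six or more. Schedule eight, store each pool, and test recurring variants as purified proteins on a glycan array.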